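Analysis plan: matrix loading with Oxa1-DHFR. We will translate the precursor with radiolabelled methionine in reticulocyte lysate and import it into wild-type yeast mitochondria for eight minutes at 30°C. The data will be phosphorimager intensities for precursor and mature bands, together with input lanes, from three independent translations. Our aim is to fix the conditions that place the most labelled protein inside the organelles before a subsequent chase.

The default condition will be untreated, undiluted lysate, added last to prewarmed, energised mitochondria and mixed immediately. We will not routinely precipitate the precursor and redissolve it in urea. Although this unfolds DHFR, it can depress import directed by the strong Oxa1 presequence, probably through loss of bound targeting factors such as TOMM34.

Because that expectation rests on few constructs, an equivalent portion of each translation will receive ammonium sulfate and 8 M urea and be imported in parallel. All reactions will be digested with proteinase K at 100 µg/ml for 30 minutes on ice. Matched reactions without membrane potential will identify signal from protease-resistant external DHFR.

The primary outcome will be absolute protected mature signal, which includes the cost of precipitation losses. The secondary outcome will be efficiency, defined as protected mature signal over input precursor signal, multiplied by the precursor-to-mature ratio of methionines.

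Denaturation will replace the default only if it consistently improves the primary outcome. Any difference will be attributed to the combined treatment, since this design cannot separate precipitation from urea.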